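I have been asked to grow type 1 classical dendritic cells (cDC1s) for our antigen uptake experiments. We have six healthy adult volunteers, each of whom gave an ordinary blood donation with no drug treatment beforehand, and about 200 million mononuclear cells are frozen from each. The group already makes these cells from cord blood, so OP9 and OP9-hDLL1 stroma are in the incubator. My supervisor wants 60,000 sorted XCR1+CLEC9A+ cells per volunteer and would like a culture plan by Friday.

These donors were not mobilized, and that changes the culture. I can expect only about 30,000 CD34+c-KIT+ progenitors each, and such cells can fail to expand in cytokines alone and grow poorly on OP9-only stroma. I will therefore skip our cord blood pre-expansion and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). These presumably support growth, while OP9-hDLL1 provides the Notch signal. I expect around 100-fold expansion, roughly ten times the live yield on OP9/OP9-hDLL1, with a larger cDC1-like share.

The day before sorting, I will lift the feeders with 0.05% trypsin and irradiate the MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Each round-bottom well of a 96-well plate gets 2,250 MSCs and 750 OP9-hDLL1 cells, a 3:1 mix, in IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.

After 24 hours I will gently wash off loose feeders and add 1,000 freshly sorted CD3−CD19−CD34+c-KIT+ cells per well. They need FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 ng/mL each, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. I will replace half the medium, with cytokines, every six to seven days.

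The evidence for this is thin and other labs' results are mixed, so I will first run a pilot beside OP9/OP9-hDLL1 wells and choose a harvest day between 14 and 21. I must count XCR1+CLEC9A+ cells specifically, since they are only a subset of the cDC1-like output. CD141 alone would also pick up CD14+ monocytic cells, and cDC2-like cells will be present too.

The progenitors needed per volunteer are 60,000 divided by the product of gated yield per progenitor and sorting recovery. I will reach that number by adding wells at the same density.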